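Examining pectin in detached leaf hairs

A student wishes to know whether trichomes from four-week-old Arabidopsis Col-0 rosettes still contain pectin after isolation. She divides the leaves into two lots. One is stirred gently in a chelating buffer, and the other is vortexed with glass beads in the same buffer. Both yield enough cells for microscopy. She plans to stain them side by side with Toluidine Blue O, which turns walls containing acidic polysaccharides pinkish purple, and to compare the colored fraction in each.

A reading taken after five minutes would wrongly suggest that stirring had removed the pectin. At that stage most vortexed trichomes are colored, whereas most stirred ones are faint or clear. Given an hour, both kinds become pinkish purple. Rough treatment is thought to open the wall to dye, although this mechanism remains unproven. Extraction by the chelator is a poor explanation, because the stirred cells do eventually stain and Ruthenium Red colors both kinds evenly.

To make a fair comparison, first wash each lot into phosphate-buffered saline. Trim the end from a pipette tip, transfer 20 µL of cells, and add 20 µL of a 0.02% (w/v) solution of the dye in water. This gives 0.01%, a customary strength that has not been optimized. **Incubate the stirred trichomes in darkness for at least one hour.** Vortexed cells do not need so long, but samples being compared should share one staining time. Rinse briefly if free dye obscures the view, mount in water or buffer, and examine under bright field. Count pinkish purple cells as positive, and keep separate totals for faint and clear cells.

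The hour is a working value based on qualitative evidence. Before the main count, stain portions of each lot for 5, 30, 60 and 120 minutes, and plot the positive fraction against time. Work thereafter at a point where both curves are flat.

Two controls guide the interpretation. The vortexed lot shows that the dye solution is active, and a further portion of stirred cells in Ruthenium Red tests for pectin independently. Red walls alongside a pale Toluidine Blue O sample mean that pectin is present and the staining conditions need attention. Depletion becomes a reasonable suspicion only when Ruthenium Red and prolonged Toluidine Blue O staining are both weak, and it must then be confirmed chemically. Since both lots have met the chelator, even strong color cannot rule out some loss from each.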